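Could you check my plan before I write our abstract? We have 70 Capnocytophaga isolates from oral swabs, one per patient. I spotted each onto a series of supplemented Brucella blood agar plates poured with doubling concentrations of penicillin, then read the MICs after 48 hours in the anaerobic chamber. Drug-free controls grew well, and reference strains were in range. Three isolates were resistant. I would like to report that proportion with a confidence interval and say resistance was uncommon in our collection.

Go ahead as planned. A low penicillin resistance rate in Capnocytophaga needs confirmation when it comes from gradient strips, which can understate MICs and make resistant isolates look susceptible. You put the drug into the plates at doubling concentrations, so your results already come from agar dilution, the reference method. Your susceptible isolates need no further testing.

Report 3 of 70, or 4.3%, with a 95% Wilson interval of about 1.5% to 12%. State the medium, incubation conditions and breakpoint. With that interval alongside, calling resistance uncommon in this collection is reasonable.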